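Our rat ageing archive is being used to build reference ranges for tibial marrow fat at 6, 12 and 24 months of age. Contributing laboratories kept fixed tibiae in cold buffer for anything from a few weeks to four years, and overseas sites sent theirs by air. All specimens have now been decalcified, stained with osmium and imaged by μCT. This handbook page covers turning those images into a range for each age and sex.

A reference range must come from bones that still hold their marrow. Long-stored, flown mouse tibiae can break open proximally and lose it, and including such bones would drag a range downward. The evidence is slight, the cause is unproven, and step 5 checks whether the pattern holds in rats.

1. Obtain storage, shipping and batch records, because handling may coincide with age.
2. Mask identities and page through every stack with the decalcified wall clearly visible. Search the upper shaft for a tear with absent or protruding marrow. Disregard fine vascular channels and weak staining alone, since young animals can have little proximal fat.
3. Record "intact" or "ruptured" before contour interpolation can close any gap. Everything else depends on this call, and a well-stained lower shaft cannot substitute for it.
4. Measure from the growth plate to the tibia-fibula junction, and separately below it, so that local losses show. With a single threshold inside the cavity, multiply positive voxels by voxel volume. For percentages, divide by marrow volume and multiply by 100. This does not offset leakage, as drained space is still counted.
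5. Tally ruptures by age, sex and handling, then compare damaged and sound bones of the same age and sex. Reduced proximal and total fat with similar distal fat points to marrow loss.
6. Build proximal and total ranges from intact specimens, since no correction factor is established. Admit other bones' distal values only if that region is undamaged and step 5 shows agreement. State each region's sample size and list ruptured specimens apart.
7. Where an age group has no intact specimens, give proximal and total lower bounds instead of ranges, because the missing amount is unknown.
8. Seek independent support from Adipoq and Fabp4 qPCR if unfixed opposite tibiae exist, expecting only broad agreement.
9. Ask contributors to process promptly and scan locally in future, which avoids both suspected causes.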